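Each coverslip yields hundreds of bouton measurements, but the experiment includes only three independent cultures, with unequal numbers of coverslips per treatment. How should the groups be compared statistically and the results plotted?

Treat the culture as your independent replicate, so n is three. Boutons on a coverslip are correlated, and pooling them will give misleadingly small p values. Assuming each culture received every treatment, I would do the following.

1. Reduce each coverslip to one mean or median, using the same exclusion rules throughout. Log transform skewed, positive measurements such as intensities or time constants first.

2. Average the coverslip values within each culture and treatment. This handles the unequal numbers by giving every culture equal weight, so you needn't discard anything.

3. Compare two treatments with a paired t test on those averages. For more, use ANOVA with culture as a block, followed by Dunnett's comparisons against control. Avoid the Wilcoxon test, which cannot give a two-sided p below 0.25 with three pairs.

4. Report the difference or fold change with its 95% confidence interval, and state the numbers of cultures, coverslips and boutons.

A mixed model is the better choice if the imbalance is severe or a culture lacks one treatment. Using coverslip summaries in R's lmerTest, fit y ~ treatment + (1|culture) + (1|culture:treatment), with Kenward-Roger degrees of freedom. The last term lets the effect vary between cultures. For individual bouton data, add a random intercept for each uniquely labelled coverslip. Three cultures often give a singular fit, in which case I would return to the simpler analysis.

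Show the results as a SuperPlot, with small symbols for coverslips and large ones for culture means, coloured by culture. Join each culture's means across treatments so readers can judge consistency. Bouton distributions can go in faint violins behind them, or in separate cumulative plots.

Avoid normalising every control to 100% and then running an unpaired test, because that erases the control variance. Power will be low, so a nonsignificant result is weak evidence of no effect. For the next experiment, extra cultures will help far more than extra boutons.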